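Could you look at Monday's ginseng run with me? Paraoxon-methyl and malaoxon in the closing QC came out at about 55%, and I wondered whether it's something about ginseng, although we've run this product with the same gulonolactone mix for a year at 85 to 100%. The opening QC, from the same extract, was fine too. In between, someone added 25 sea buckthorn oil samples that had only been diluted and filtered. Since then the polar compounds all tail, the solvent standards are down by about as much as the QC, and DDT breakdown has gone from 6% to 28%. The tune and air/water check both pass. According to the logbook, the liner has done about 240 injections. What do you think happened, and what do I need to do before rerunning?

The sea buckthorn oils almost certainly fouled an already well-used liner, and probably the front of the column. Oil residue creates active sites, which explains the tailing, the loss of sensitive oxons and the jump in DDT breakdown. Ginseng isn't the cause, since the same extract passed earlier and the solvent standards fell too. Gulonolactone can only mask so much.

Replace the liner, septum and inlet seal, clean or replace the syringe, and refresh the wash solvents. Trim about 0.5 to 1 m from the column, or replace the guard, before baking out so that you don't drive oil further in. Then check for leaks, update retention times and prime with a few protected matrix injections.

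Run a blank, the DDT check and a QC. You want breakdown back near 6%, symmetrical peaks and both oxons in their usual range. If they aren't, clean the inlet body, check the split vent trap and trim again, replacing the column only if that fails.

Once it passes, recalibrate and rerun everything after the last good QC, including non-detects, using fresh extracts if Monday's are beyond their established stability. The oils need repeating as well, in their own batch after acetonitrile extraction, freezing out and a lipid-removal cleanup. A QC every ten injections will catch any recurrence sooner.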